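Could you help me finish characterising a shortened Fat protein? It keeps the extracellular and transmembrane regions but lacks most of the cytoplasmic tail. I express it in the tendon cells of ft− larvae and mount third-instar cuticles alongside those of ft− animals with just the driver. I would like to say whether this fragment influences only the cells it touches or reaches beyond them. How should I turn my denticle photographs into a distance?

You need two more genotypes before the photographs can answer that. Put your fragment and driver into ds− animals, and raise ds− animals with the driver alone, keeping backgrounds matched. Without Dachsous, Fat has no bridging partner, so this pair reveals changes that arise without the signal. Your present pair would count those changes as reach. Do not reuse the ft− baseline, because the mutants differ, particularly in rows 2–4.

Code the slides, starting with five or more larvae of each kind. For every row, subtract backward denticles from forward ones and divide by the total, sideways denticles included. Then work out:

- A is the ft− score with the fragment minus the ft− score without it.
- B is the same difference in ds− larvae.
- A − B is the specific response, which needs a confidence interval across animals.

Rows 1, 2, 4 and 5 touch tendons and should not clearly repolarise in the ds− control. Claim longer reach only if row 0 or 6 responds specifically and follows its responding neighbour. Expect Fat to turn denticles away from the source. If intervals are wide, add larvae before concluding anything.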